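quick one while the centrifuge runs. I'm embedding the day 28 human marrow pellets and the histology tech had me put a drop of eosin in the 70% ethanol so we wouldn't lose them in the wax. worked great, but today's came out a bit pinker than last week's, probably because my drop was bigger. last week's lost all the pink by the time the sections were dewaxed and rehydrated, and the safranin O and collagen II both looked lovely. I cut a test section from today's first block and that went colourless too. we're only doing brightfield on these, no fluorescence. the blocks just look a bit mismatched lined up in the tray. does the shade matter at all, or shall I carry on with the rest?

Carry on with the rest, as the shade doesn't matter. The eosin is only there to help you find the pellets, and it washes out in the alcohols and water during rehydration.

Your test section has already gone colourless, just like last week's, so there's no reason to expect any effect on the safranin O or collagen II in brightfield. The pinker ones will just be a little easier to spot when you're trimming.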